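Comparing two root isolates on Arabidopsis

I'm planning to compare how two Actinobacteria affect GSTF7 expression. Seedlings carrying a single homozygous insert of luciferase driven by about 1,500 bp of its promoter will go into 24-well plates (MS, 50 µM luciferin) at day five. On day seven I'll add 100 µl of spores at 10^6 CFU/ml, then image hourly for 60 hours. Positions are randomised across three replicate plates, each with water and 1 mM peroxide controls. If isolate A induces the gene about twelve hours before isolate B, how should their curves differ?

With luciferin already present, light follows promoter activity with a short lag, roughly an hour or two. Could a promoter fragment misrepresent the native gene? To upset this comparison, it would have to miss an element that one isolate particularly depends on. That is unlikely, since 1,500 bp usually covers the main regulatory region of a compact Arabidopsis stress gene. Both treatments also share the same insert and reporter lag, and peroxide checks that the line responds.

Isolate A's curve should therefore rise above the water control about twelve hours before B's, a gap easily resolved by hourly imaging. It should also peak earlier if the responses have similar shapes, but need not peak higher.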